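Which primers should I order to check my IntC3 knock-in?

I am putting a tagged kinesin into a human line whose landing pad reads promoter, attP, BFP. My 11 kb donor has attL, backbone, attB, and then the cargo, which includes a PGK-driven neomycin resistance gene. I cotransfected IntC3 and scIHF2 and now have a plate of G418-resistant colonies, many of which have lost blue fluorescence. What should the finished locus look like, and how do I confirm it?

Best answer: Given a donor with both sites, IntC3 favors attL as the partner for genomic attP, and the backbone goes in along with everything else. If you order primers only for the textbook attB product, your targeted colonies may all look negative.

Cut your map at attL and read around the circle. Since POP′ × BOP′ returns POP′ and BOP′, you get promoter, attP, backbone, intact attB, kinesin cargo, attL, BFP.

Order a forward promoter primer, a reverse BFP primer, and outward-facing primers for both ends of the backbone and cargo. Your main tests are promoter/backbone and cargo end/BFP. Also run promoter/cargo start and backbone/BFP, which identify whole-plasmid entry at attB. Cargo at both junctions points to a backbone-free circle. Include these alternatives, because the evidence for the preference comes from just one locus and cell line.

Pick generously, as perhaps only a third of promising colonies will be confirmed. Then subclone, sequence both junctions, check the interior by PCR, and count copies with a Southern fragment that extends into the flank.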